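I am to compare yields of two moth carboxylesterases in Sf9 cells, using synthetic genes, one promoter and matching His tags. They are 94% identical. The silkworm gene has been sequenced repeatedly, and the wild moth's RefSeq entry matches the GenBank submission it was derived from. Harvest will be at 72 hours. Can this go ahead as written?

Those two matching entries are really one observation. Copies agree whether or not the original is right, and a synthetic gene is just another copy. If a few wild moth residues are wrong, I could get a low yield and blame the species.

That is only a suspicion, but I know of one such gene. RefSeq's rhesus lymphocryptovirus glycoprotein H has a probable assembly error near residue 614 that stays in frame, removes a cysteine and cripples expression. So my 94% and matching tags guarantee nothing yet.

I'll first get an independent genome sequence, or sequence the gene from the moth. Then I'll align both versions with several esterases, examine each difference for lost cysteines, new prolines or neighbouring gaps, and order whichever has both reads and conservation behind it.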